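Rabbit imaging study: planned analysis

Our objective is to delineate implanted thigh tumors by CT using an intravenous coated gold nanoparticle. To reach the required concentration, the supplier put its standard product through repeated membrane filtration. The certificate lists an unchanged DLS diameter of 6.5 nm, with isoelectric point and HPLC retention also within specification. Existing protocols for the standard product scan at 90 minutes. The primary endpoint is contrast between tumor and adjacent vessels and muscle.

CT enhancement arises from all gold in a voxel, whether retained by tumor or still circulating. Contrast therefore depends on renal removal, which is highly size-sensitive at this diameter. Membrane processing may raise typical size by 1–2 nm without altering the certificate, because large particles dominate DLS. We will consequently derive the scan time anew.

Standard and concentrated lots will be compared using Taylor dispersion coupled to ICP-MS. A multi-Gaussian fit will isolate the particle component, whose mean time t and variance σ² yield D = r²t/(24σ²) for capillary radius r. Diameter follows as kT/(3πηD), using thermal energy kT and viscosity η.

Even if diameters agree, each lot will be followed at full dose in three rabbits per time: 1, 1.5, 4 and 24 hours and one week. Gold will be assayed in tumor, blood, muscle, kidney, liver and spleen. Scanning will be scheduled after vascular and muscle levels subside, while tumor gold stays high, with intermediate samples as needed.

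The rationale rests on sparse mouse radiotherapy evidence, so our rabbit measurements will govern.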